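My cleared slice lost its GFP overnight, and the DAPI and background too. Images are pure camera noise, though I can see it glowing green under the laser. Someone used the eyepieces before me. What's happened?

Most likely the light path is still set to the eyepieces, so nothing is reaching the camera. The green glow suggests that the GFP is fine and being excited, and even a badly faded slice would leave some background.

Switch the port selector to the camera, checking both the physical lever and the software setting. Then, with the lasers off, run live view with dim transmitted light and a 10 to 100 ms exposure.

- If there is still only noise, look for a partly engaged selector, the wrong camera port or a closed detection shutter. Some systems also have an eyepiece safety slider that must be returned.
- If transmitted light gets through but fluorescence doesn't, the filter turret was probably left on a viewing cube. Restore the imaging position and reload the settings from yesterday's file.
- If the path is open but the camera doesn't respond to light, confirm that the right camera is selected, then restart it and the software.

If none of that works, try a fluorescent test slide and ask the previous user or facility manager what was moved. Don't look down the eyepieces with the laser on or bypass an interlock.

Keep the slice covered and in the dark meanwhile, and return any raised laser power or gain to yesterday's values before switching ports.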